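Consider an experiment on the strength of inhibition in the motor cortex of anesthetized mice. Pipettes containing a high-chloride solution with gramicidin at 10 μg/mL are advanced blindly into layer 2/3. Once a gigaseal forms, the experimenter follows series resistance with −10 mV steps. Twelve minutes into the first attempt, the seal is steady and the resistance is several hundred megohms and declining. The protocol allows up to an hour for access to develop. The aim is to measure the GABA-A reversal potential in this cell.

The experimenter should keep waiting. Early abandonment makes sense when cortical neurons are patched in vivo with warm, freshly mixed gramicidin at 80 μg/mL. Usable patches then open within about 10 minutes, and limited experience suggests that those still above 100 MΩ never become usable.

This pipette holds one eighth of that concentration. With less gramicidin available to enter the membrane, pores accumulate more slowly, so a high but declining resistance at twelve minutes is unremarkable. The customary 30–60 minutes is appropriate, and a short deadline would discard good cells.

Continue the test steps, calculating series resistance (Rs) in MΩ as 10 divided by the peak transient current in nA. Begin recording when it settles below 100 MΩ, and replace the pipette if the seal fails or the hour expires. Keep online compensation off, and correct voltages afterward with Vm = Vcommand − 0.9 × I × Rs. Reject the recording if the reversal potential jumps toward 0 mV and stays there, since this indicates that rupture has admitted pipette chloride.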